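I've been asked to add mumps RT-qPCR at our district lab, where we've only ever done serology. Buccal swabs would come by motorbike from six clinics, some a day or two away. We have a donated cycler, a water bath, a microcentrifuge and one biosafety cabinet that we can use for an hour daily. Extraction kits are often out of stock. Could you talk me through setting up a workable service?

I'd use the published CDC mumps nucleoprotein assay with RNase P, running columns when available and a validated extraction-free method for stockouts. Ask your reference lab for controls and a comparison panel.

Have clinics massage the parotid for 30 seconds, then swab beside the upper molars, ideally within three days of swelling. Send synthetic swabs in 2 mL of viral transport medium, triple packed with frozen ice packs, and refrigerate on arrival.

Use your cabinet hour to open, aliquot and lyse one batch. For stockouts, start with proteinase K at 0.2 to 0.5 mg/mL, 15 minutes at 56 °C, then 10 minutes at 95 °C in screw-cap tubes. A boiling pot saves waiting for the bath. Keep guanidine out of these preps, and confirm inactivation with your biosafety lead before opening them on the bench.

Also consider collection tubes prefilled with 1 mL of 0.4 mg/mL proteinase K in nuclease-free water, which keep about two weeks at room temperature. The enzyme may curb RNases in transit, and heating them unopened saves cabinet time. They rule out culture and are unproven for mumps or hot journeys, so first compare paired swabs on your slowest route.

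Test 5 µL per 20 µL reaction, but only 1 to 2 µL of unextracted transport medium, which inhibits PCR. Use an inhibitor-tolerant one-step mix, lyophilized if your freezer is unreliable, with an extraction blank, water and a weak positive every run. Check the cycler's dye calibration, prepare mix in a separate clean area, and never open finished reactions.

Before reporting, compare both methods on about 20 positives, including weak ones, and 20 negatives. Crude preps usually lose some sensitivity, so save columns for late samples and suspicious negatives. Keep collecting serum for IgM, because negative PCR doesn't exclude mumps, especially in vaccinated patients.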